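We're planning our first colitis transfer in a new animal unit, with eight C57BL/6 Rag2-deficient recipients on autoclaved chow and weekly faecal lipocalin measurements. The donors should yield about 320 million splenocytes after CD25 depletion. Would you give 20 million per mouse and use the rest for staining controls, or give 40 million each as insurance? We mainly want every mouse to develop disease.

Extra cells are insurance only if the response keeps rising with dose, or at least levels off. You can't count on that when an inoculum contains the makings of both a response and its brake. Whether the brake develops may depend on a head count, so two doses with the same effector-to-regulator ratio can end very differently.

Your brake is the regulatory T cell population, which can regrow after transfer. It needs B cells, a few CD25−Foxp3+ cells that slip past depletion, and a large conventional CD4 pool. Both of your options provide the first two. Only the larger provides the third, at about 6 million cells. If those mice thrived, you would naturally blame the new unit's flora and go looking for a husbandry problem.

Give 20 million. That dose usually causes severe colitis within four to five weeks, while twice as much can leave recipients healthy for months. Use some spare cells to stain for CD4, CD25, Foxp3 and CD19, and check that each injection contains close to 3 million viable CD4+CD25− cells. Don't compromise on 30 million, because the range between the two hasn't been mapped. As the threshold may differ in your unit, confirm disease by histology around day 28.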